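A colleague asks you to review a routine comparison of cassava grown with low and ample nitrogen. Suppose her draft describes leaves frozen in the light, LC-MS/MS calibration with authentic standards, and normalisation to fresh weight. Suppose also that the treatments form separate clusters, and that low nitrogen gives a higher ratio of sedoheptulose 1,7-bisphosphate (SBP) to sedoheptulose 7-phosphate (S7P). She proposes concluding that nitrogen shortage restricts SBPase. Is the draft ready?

The SBPase conclusion is not ready, because it treats all measured SBP as active in photosynthesis. In cassava leaves, roughly half can still be unlabelled after an hour in ¹³CO₂, when other cycle intermediates are heavily labelled. This remains unexplained. Her standards cannot detect it, and dividing by fresh weight cannot remove it. Nor can she assume that both nitrogen treatments are affected equally. Her totals for the other intermediates are reasonable.

The review should first ask her to repeat the clustering with SBP left out. If the treatments still separate, she can retain that result, though it will not establish a restriction at SBPase.

Because her headline rests on SBP:S7P, the review should also request labelling of about three leaves from each treatment. She should hold them at growth light and temperature in humidified 79% N₂, 21% O₂ and 420 ppm CO₂, switch to ¹³CO₂ after 1 minute, and freeze-clamp in the light at 30 and 60 minutes. She then needs the isotopologue distributions of SBP, S7P and ribulose 1,5-bisphosphate, with unlabelled leaves for reference.

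Weak labelling of all three means she should check the gas supply and photosynthesis and rerun the experiment. Heavy labelling of all three means her totals can stand. If SBP is the only one with a large unlabelled remainder, she can remove it or estimate its active fraction separately for each treatment.

For that estimate, she should use f ≈ 1 − m₀, where m₀ is the fully unlabelled fraction once it stops falling. She should print (SBP × f_SBP)/(S7P × f_S7P) next to her original ratio. The paper must explain that this adjustment is unproven and assumes one fully renewed pool plus a remainder that never labels.

Recommend revision. She should keep whatever holds without SBP, and either test the SBPase claim by labelling or state that it is unvalidated.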